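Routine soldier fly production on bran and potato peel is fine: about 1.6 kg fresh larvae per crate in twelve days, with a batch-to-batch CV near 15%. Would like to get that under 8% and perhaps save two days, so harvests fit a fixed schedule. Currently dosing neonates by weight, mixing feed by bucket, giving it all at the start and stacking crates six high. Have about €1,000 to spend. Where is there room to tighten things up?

I'd start with larval dosing, then feed consistency, then temperature. Getting under 8% is plausible, while saving two days is less certain. First compare crates within batches in your records. Variation within a batch suggests dosing or stack position, whereas whole batches shifting suggests feed, starter age or room climate.

1. Dose older larvae. Neonate weights are easily skewed by debris and age, and early survival varies. Collect hatchlings within 24 hours, nurse them for five days on chicken feed at about 70% moisture, then sieve. Count three weighed samples of about 200 and dose by that count. Allow €250 for a milligram balance if you need one.

2. Weigh the feed and correct for moisture. Peel varies in water content, and buckets vary in packing. Dry a sample of each delivery, then fix the dry matter per crate and the bran to peel ratio, adding water to about 70%. Chop the peel and mix thoroughly. A platform scale, dehydrator and paddle mixer should cost about €300.

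3. Even out the stacks. Log bed temperatures at the top, middle and bottom, aiming for roughly 30 to 35 °C in a room at 27 to 28 °C. Add spacers and a fan, and rotate crates if differences exceed 2 to 3 °C. Allow €250.

4. Trial two feeds. Give half at stocking and half three or four days later, which limits souring and early heating. Keep this only if the gain justifies the labour.

5. Test extra protein for speed. Replace 10 to 15% of the dry matter with chicken feed, using the remaining €200.

The nursery should itself take two or more days off crate time, though not necessarily off the time from hatching. Make the first three changes together, then test the last two against controls with at least four crates each, weighing samples daily near harvest. Track count and mean weight separately, and judge the CV over eight to ten batches.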